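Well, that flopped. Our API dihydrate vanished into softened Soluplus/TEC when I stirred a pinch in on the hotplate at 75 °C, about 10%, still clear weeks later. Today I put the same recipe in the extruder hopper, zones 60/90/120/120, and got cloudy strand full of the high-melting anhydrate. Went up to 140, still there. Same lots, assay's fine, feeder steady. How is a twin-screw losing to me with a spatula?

Most likely your extruder dries the API before it can dissolve. Some hydrates are briefly disordered as they lose water and dissolve readily if fluid polymer is already around them, as it was under your spatula. In the barrel, yours probably dehydrates and recrystallizes before being properly wetted, leaving an anhydrate that dissolves too slowly even at 140 °C.

Copy the hotplate's order of addition. Melt and knead the Soluplus/TEC upstream at 120 to 140 °C, cool the melt to about 75 °C, then side-feed the API just before a 90° kneading block so it disperses before it can recrystallize. Keep the feed fully hydrated, since anhydrate acts as seed. Start near 200 rpm at a low feed rate, watching torque and actual melt temperature, which should stay below any recrystallization exotherm in your DSC. Keep that section closed, and heat and vent only after the drug dissolves. Without a side feeder, try precompounding and cold-milling the Soluplus/TEC, blending in the API, and running as near 75 °C as torque allows, though the drug may still convert first.

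First, try three hotplate samples: dihydrate at 75 °C, oven-dehydrated API at 75 °C, and your hopper blend heated to 120 °C before stirring. If only the first clears, dehydration is your answer. If all clear eventually, suspect residence time, and feed more slowly or lengthen the mixing section.

If the cool run is too stiff, raise the TEC or add 2 to 3% water, which plasticizes and discourages early dehydration. Recheck by XRPD and polarized light after drying and storage, since retained water may have helped your hotplate sample dissolve.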